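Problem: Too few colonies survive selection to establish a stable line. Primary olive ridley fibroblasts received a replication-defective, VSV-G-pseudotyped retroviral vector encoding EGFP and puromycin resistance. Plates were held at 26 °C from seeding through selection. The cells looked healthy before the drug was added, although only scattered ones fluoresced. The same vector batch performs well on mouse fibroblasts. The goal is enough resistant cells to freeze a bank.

Sparse colonies arise when few cells acquire the vector, and mammalian retroviral vectors deliver poorly at 26 °C. Easing selection will not repair that. Before concentrating the stock or adding polybrene, repeat the infection at 37 °C for 12–20 hours under biosafety level 2 conditions. Then replace the medium, return the cells to 26 °C, and allow expression to develop before selecting. Heat tolerance is not established for every species, so check that a warmed, vector-free well resumes dividing. If it struggles, shorten the warming or use 30 °C.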